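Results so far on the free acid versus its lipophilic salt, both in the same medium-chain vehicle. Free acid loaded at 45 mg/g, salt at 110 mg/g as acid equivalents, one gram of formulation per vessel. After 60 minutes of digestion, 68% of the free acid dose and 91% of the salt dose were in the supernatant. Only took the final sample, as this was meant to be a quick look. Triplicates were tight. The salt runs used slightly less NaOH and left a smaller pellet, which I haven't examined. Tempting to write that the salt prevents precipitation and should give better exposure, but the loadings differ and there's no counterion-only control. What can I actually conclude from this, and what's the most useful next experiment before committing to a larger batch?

You can conclude that the salt formulation held about 3.3 times as much drug in the supernatant at 60 minutes, roughly 100 versus 31 mg, despite its higher loading. You haven't shown that it prevents precipitation or improves exposure. In medium-chain vehicles near saturation, drug can drop into dense oil and precipitate early in digestion, then largely return, so 91% could hide a trough. Lower NaOH use could reflect less digestion or less acid to neutralise, and the pellet may be largely calcium soaps.

Next, compare free acid, salt, and free acid plus equimolar counterion, all at 45 mg/g acid equivalents, alongside the 110 mg/g salt and a counterion-only vehicle blank. Sample before digestion and at 5, 15, 30 and 60 minutes, assay every phase, and back-titrate to pH 9 to compare digestion. Look for oil just above the pellet, even before digestion at your high salt loading.

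Check any retained pellets for drug and crystals first. If the advantage survives across the time course at comparable digestion, make enough for a small pharmacokinetic study.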